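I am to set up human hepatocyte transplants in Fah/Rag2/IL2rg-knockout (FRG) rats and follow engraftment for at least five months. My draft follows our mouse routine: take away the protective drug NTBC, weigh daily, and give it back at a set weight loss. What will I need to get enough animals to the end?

I need a different regimen, because that one loses most recipients within five months. Weight also seems a poor guide to liver injury, though that rests on an unquantified observation in moribund rats.

Most survive five months with retrorsine plus timed, low-dose cycling, although each component's share of the benefit is unknown. So I'll give 30 mg/kg retrorsine intraperitoneally two weeks before transplantation. A week later, I'll start alternating seven days of 0.2 mg/L NTBC in drinking water with four days of 5 mg/L. I'll check tolerance in untransplanted rats first.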